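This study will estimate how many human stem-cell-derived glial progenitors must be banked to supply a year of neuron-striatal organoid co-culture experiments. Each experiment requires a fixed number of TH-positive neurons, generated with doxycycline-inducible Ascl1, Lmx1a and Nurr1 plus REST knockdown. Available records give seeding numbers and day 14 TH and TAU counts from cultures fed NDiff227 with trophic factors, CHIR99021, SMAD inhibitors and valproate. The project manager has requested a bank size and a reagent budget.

The existing counts come from glial progenitors fed a recipe shared with fibroblast conversion. Fibroblasts benefit from CHIR99021, whereas these progenitors do poorly with both that compound and NDiff227. Extrapolating could oversize the bank by roughly an order of magnitude, however good the TAU counts appear.

We will therefore remeasure yield in B27/Neurobasal, introduced on day 3 with trophic factors but no CHIR99021, SMAD inhibitors or valproate. Continuous doxycycline at 2 µg/mL will begin the day after transduction. Since the gain is not widely replicated, independent batches will be tested in both bases with the whole cocktail, with CHIR99021 withheld, and with all of it withheld.

Yield will equal day 14 TH-positive cells divided by progenitors seeded. Bank size will equal required TH neurons divided by that yield, adjusted for thawing and handling losses. The budget will use the lower end of the batch range.

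We will also report TH among TAU-positive neurons, DDC, and potassium-evoked dopamine release around day 21, without claiming maturity. Ki67 and GFAP staining will estimate the dividing glia carried into co-culture.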